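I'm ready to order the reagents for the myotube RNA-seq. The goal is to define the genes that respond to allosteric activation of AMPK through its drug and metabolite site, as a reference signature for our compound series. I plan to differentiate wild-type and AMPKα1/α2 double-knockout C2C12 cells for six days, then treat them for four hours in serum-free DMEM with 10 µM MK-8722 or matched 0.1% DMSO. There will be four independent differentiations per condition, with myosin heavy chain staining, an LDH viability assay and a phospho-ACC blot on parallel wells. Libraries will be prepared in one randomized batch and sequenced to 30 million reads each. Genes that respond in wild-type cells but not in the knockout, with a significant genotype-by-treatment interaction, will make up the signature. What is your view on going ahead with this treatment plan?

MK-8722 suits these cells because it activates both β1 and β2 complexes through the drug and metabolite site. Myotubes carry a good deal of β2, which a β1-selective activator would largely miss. But is that site the only route by which 10 µM could activate AMPK? The dose is far above the compound's biochemical potency, and there is no serum to bind any of it. Many lipophilic compounds disturb mitochondria at such concentrations. If this one does, AMP will rise and activate AMPK through its nucleotide sites. The resulting genes would respond in wild-type cells and not in the knockout, so they would enter your signature. Phospho-ACC rises by either route, and stressed cells need not leak LDH, so neither check would warn you.

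I would therefore not commit the sequencing to 10 µM. First titrate from 0.1 to 10 µM in wild-type myotubes for four hours in your serum-free medium, with phenformin as an energy stress control. Blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172, and take the lowest dose that gives strong substrate phosphorylation with Thr172 near baseline. Because Thr172 is only a warning sign, confirm that oxygen consumption is preserved at that dose. Then run the rest of the design as written.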